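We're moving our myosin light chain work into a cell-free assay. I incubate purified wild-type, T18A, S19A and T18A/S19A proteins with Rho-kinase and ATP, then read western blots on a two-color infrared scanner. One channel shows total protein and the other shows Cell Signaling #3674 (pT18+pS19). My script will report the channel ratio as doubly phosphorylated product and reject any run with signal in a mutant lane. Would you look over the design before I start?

Change the rejection rule, because it is likely to fail good runs. Rho-kinase can phosphorylate T18 without S19, and #3674 binds the resulting singly phosphorylated S19A on a membrane. A fluorescence scanner reports that binding just as film would.

Have the script allow signal in wild type and S19A, and flag it in T18A, T18A/S19A or a no-ATP control. Never let it report the S19A ratio as doubly phosphorylated product. The antibody can look selective for two phosphates in native lysates and cell staining, but each mutant and assay needs its own validation.

Since this behavior is known from endothelial lysates, test it with your purified proteins. Resolve all four reactions on 10% gels with 30 μM Phos-tag and 60 μM MnCl2. Before blotting, give them 30 minutes in transfer buffer plus 2 mM EDTA and 15 minutes in buffer alone. In the overlay, the S19A phospho-signal should fall on the one-phosphate band.

For product yield, use the total light chain channel of that blot. Divide the top, two-phosphate band by the sum of all three forms.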